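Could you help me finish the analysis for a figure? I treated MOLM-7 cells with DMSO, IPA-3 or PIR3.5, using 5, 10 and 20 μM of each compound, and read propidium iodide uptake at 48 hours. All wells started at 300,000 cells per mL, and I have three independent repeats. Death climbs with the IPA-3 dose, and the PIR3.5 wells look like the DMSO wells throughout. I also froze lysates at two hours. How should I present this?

Your planned comparison is sound. PIR3.5 becomes a problem when it kills the cells itself, as it can in HL-60, where it may be much more lethal than IPA-3. In your cells it stays with DMSO at every dose, at the density and duration you are reporting, so use it as an ordinary negative control.

1. Plot the percentage of dead cells against dose for both compounds, showing DMSO and each independent repeat.
2. Compare IPA-3 with DMSO and with the matching PIR3.5 dose, taking the independent experiment as your unit of replication.
3. Blot the frozen lysates for phospho-PAK2 Ser141, phospho-cofilin Ser3 and both total proteins. See whether phosphorylation falls over the doses that kill.

You can write that IPA-3 kills these cells while its PAK-inactive isomer does not, which argues against redox toxicity common to the pair. If you later want to claim that PAK inhibition causes the death, reproduce it with an unrelated inhibitor or genetic depletion that lowers PAK activity comparably.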